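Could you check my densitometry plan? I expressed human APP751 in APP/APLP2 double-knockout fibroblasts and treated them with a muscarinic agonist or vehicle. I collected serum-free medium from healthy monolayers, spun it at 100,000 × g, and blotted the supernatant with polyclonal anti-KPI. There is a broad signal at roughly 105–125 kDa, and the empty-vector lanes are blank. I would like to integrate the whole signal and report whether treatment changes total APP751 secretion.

Your sample is cleared medium from cells that lack APLP2, and that makes your plan sound. Summing anti-KPI signal causes trouble in cortex extracts, where an extra band near 100 kDa, possibly immature APP or APLP2, can escape recognition by sAPPα and sAPPβ antibodies. Full-length APP can also share the upper band there. Your cells cannot make APLP2, while immature and full-length APP stay with the cells or pellet with membranes and vesicles. The blank vector lanes also tie the signal to your construct.

Go ahead and draw one box around the entire signal, keeping its size the same in every lane. Subtract local background, and use a dilution series to confirm that you are within the linear range. Load equal fractions of medium collected over equal times, and normalise to the cell protein in each dish. Then compare agonist with vehicle across independent cultures. You can report the result as total secreted APP751, since your question does not require separating the products of α- and β-cleavage.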